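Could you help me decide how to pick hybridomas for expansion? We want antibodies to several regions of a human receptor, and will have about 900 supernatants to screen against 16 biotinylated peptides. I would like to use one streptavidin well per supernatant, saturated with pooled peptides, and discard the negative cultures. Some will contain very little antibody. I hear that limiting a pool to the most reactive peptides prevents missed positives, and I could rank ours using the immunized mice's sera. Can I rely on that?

Most people would first pool all 16. With sera, sharing a fixed coating total usually gives less signal than the best peptide alone, and some positives vanish. Your dilute supernatants probably face the same risk.

Choosing strong peptides makes a much better serum assay than choosing moderate ones, but it still loses some positives, and success varies among labs. I would trust it less for hybridomas, since a clone that recognizes only an omitted peptide cannot be detected.

1. Pool the strongest peptides equally, at 25 pmol total per well. Give any other peptide you care about its own well.
2. Screen early supernatants on individual peptides to find about 15 positives, including weak ones and covering the pooled peptides.
3. Run these and irrelevant supernatants on both formats with identical detection. Derive each format's cutoff from the negatives, matching specificity.
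4. Count the missed cultures. If any are ones you would want, shrink the pool and repeat. Otherwise, confirm it on another batch.

Expand the hits, and until the pool passes, discard no culture without testing it on individual peptides.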